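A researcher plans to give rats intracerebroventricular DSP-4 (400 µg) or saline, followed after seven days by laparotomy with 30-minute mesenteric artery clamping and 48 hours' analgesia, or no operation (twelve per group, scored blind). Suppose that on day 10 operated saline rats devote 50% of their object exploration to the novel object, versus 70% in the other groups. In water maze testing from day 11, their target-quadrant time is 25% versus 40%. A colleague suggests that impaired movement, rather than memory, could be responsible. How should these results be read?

For a memory interpretation to be wrong here, postoperative weakness would have to erase preference in two different tasks. Soreness three or four days after laparotomy is plausible, but both scores are proportions. A slow rat that remembers should still favour the novel object and the target quadrant, whereas 50% and 25% are exactly chance. Movement would explain this only if the rats barely explored, floated or failed to complete training. Total exploration, swim speed and paths can reveal such gross impairment from the existing recordings. Escape latency would have been much more vulnerable.

A motor effect of DSP-4 is also a poor explanation, because both DSP-4 groups perform normally. The operated DSP-4 rats further show that animals can manage both tasks after this surgery. The drug could conceivably relieve sickness instead, but the saline rats would still need to be too ill to engage.

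Provided that exploration and swimming were adequate, the results are best read as a postoperative impairment of recognition and spatial memory that DSP-4 pretreatment prevents. Impaired movement is an unlikely cause. The protection implicates central noradrenergic signalling, subject to confirming the lesion, without identifying the downstream mechanism.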